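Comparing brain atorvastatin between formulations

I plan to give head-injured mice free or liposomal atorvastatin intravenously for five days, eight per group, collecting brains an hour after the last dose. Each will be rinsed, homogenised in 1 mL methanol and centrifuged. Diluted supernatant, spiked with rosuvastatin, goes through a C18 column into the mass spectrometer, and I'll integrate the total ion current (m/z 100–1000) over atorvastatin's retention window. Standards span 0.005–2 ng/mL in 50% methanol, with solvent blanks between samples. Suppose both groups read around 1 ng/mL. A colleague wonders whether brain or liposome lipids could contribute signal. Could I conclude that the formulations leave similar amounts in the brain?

Total ion current sums everything that ionises between m/z 100 and 1000, so retention time is the only thing tying this signal to atorvastatin. Methanol extracts abundant lipids and metabolites from brain. To mislead, these need only rival 1 ng/mL of drug, which is a few picograms in a typical injection. Brain contains tens of milligrams of lipid, so even after dilution and chromatography, the small fraction of extracted material eluting in that window will probably exceed the drug signal. Liposome lipids would add comparatively little.

Drug-free brain could therefore give much the same reading, and the groups could agree simply because both contain brain. Solvent blanks cannot reveal this, and rosuvastatin cannot subtract it. Co-eluting material may also suppress atorvastatin's ionisation relative to the clean standards, hiding a real difference further.

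Similar brain amounts could not be concluded, because the readings most likely reflect background. The extracts should be measured by tandem mass spectrometry, using m/z 559 to 440 in positive mode, with standards in blank brain extract and ideally deuterated atorvastatin added before extraction. Brains from injured, undosed mice should show no corresponding peak. Perfusion before collection is also needed, since rinsing leaves circulating liposomal drug inside the vessels.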